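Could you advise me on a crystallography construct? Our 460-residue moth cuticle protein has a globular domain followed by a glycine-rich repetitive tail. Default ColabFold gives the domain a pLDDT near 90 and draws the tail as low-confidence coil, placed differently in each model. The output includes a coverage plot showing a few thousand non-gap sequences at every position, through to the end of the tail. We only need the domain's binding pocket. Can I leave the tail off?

Most people would trim the tail and express the confident domain, and that is the right plan here. A predicted coil becomes suspect when MMseqs2 has aligned the globular region but left the repeats almost uncovered. In that case, a Jackhmmer search can supply missing sequences and sometimes produce a candidate fold. Your tail already has thousands of aligned sequences at each position, so there is no such gap to fill, and another search is unlikely to help.

Choose the boundary from the fall in pLDDT and the predicted aligned error plot. Keep the last helix or strand intact, along with a few residues beyond it. Make two or three constructs with slightly different ends, check their solubility, and take one that gives a single, symmetrical size-exclusion peak into crystallisation screens. If you have a binding assay, confirm that the shortened protein still works.

In your write-up, describe the tail as predicted to be disordered and mention its alignment depth. The model does not establish how it behaves in assembled cuticle.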